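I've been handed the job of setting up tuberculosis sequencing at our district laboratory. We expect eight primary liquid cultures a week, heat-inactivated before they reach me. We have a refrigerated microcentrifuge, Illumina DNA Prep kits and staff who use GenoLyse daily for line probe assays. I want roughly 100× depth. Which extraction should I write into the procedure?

I'm inclined to cross off our familiar kit because one step attacks the very property that the next requires. But that is an argument, and I have no measurement. Processing often spares enough of an abundant target to detect. Collagen IV still gives a leading mass spectrometry signal after collagenase digestion, probably because its end domains resist cutting.

For me, the attack is alkaline denaturation and the requirement is double-stranded DNA for tagmentation. If I overrate the damage, I'll train everyone in an eight-hour CTAB procedure that we may not need.

As it happens, GenoLyse followed by purification can equal CTAB in mapping and depth, though the reason is unsettled. I'll pilot it on washed, DNase-treated cells, with ten minutes at 95°C. To 190 µL of cleared lysate I'll add 19 µL of 3 M sodium acetate and 1 mL of cold ethanol, then chill for an hour at −20°C. The washed pellet goes into 20 µL of water, followed by an equal volume of AMPure XP beads. Any other reagent needs its own trial, since Xpert buffer gives ample DNA but failed libraries. A roughly 600 bp mycobacterial PCR detects that, so I'll screen with it before sequencing five million reads per culture.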